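How much can I trust a signal for being in the right place? I've been reading about polyploid plants, where PCR can amplify a related locus of identical length once insertions disrupt both target copies. The plant then seems to retain an intact allele.

Drug precipitates mislead too. An unexpected crystal form can share a Raman band with the melted drug, so ordered material gets scored as amorphous unless someone tests for crystallinity. Each time, one measurement merges two things in favour of the expected one.

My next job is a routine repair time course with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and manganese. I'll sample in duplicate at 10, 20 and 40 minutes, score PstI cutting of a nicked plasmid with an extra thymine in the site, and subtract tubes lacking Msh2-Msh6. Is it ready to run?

I'm trusting position too. My version of the related locus, or the unexpected crystal, is unrepaired plasmid that breaks into repair-sized pieces. PstI nicks its insertion-free strand, and a nearby Mlh1-Pms1 nick severs the other. I could be plotting accumulating nicks as repair.

The blanks must change first. Without Msh2-Msh6 they should miss this breakage, and they can also overshoot through increased strand displacement by polymerase δ, so I won't subtract them. At each time I'll subtract a tube missing polymerase alone, with Msh2-Msh6 and the nicking machinery intact. For mispair dependence, I'll add a series with binding-defective Msh2-Msh6(F337A).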